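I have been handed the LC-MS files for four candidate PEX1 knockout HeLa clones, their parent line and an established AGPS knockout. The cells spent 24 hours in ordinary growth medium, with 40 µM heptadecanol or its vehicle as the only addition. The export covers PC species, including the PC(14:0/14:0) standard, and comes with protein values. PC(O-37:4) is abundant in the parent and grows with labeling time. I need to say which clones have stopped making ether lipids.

Can I answer from PC alone? I would hesitate if these cells had received palmitate. That supplement pulls down labeled ether PC in wild-type HeLa, and in beta-oxidation mutants it can bring ether PE back while PC shows no recovery. I would then need PE(O-39:7) as my main readout.

These dishes received only label or vehicle, though. Without extra fatty acid, either class reveals a synthesis defect, so the existing export will do.

I will calculate (PC(O-37:4) area / standard area) × standard amount / mg protein, then subtract each line's vehicle value from its labeled value. That gives net incorporation in arbitrary units, which I can compare directly with the parent. I will leave out odd-chain diacyl PC, since cells make it without peroxisomes.

The AGPS knockout should sit near zero, and a clone that has lost PEX1 function should sit beside it. I will report clones at that level as deficient in ether lipid synthesis. There is no reason to request PE data first.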